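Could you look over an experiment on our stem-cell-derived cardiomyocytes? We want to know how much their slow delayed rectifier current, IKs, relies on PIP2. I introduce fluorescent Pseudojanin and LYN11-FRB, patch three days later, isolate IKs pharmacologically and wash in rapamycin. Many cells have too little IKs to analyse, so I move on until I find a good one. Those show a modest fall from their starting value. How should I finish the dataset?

First find out whether your constructs have already removed most of the IKs. Pseudojanin works even without rapamycin, and with its anchor it can almost eliminate current through KCNQ1/KCNE1, the channel behind IKs. The cells you skip may be the most affected. Experience differs between labs, so test this in your myocytes.

1. Prepare parallel dishes with active enzyme plus anchor, phosphatase-dead enzyme plus anchor, active enzyme alone, and no constructs.
2. Choose transfected cells by fluorescence, however little IKs they have. Aim for 10–25 per group.
3. Record two minutes after break-in, without rapamycin. Divide end-of-pulse and peak tail currents by capacitance.
4. At each voltage, calculate basal inhibition = 1 − (mean test density / mean dead-control density). This comparison matters most.
5. Check the dead and enzyme-alone groups against untransfected cells, and compare enzyme with and without anchor.

If starting densities agree, add rapamycin and compare after/before ratios with time-matched dead controls. If the active group starts lower, report that deficit, because your modest fall describes only what was left. A voltage-sensitive phosphatase may then suit acute depletion better.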